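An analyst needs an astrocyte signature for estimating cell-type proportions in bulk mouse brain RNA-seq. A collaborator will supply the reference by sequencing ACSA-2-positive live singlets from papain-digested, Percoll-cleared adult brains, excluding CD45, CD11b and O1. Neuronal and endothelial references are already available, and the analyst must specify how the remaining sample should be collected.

Every sorted event contributes RNA, so signature = (1 − w) × high + w × intermediate, where w is the transcript share from ACSA-2-intermediate events. Those events carry endothelial and neuronal RNA despite the exclusions and poor neuron survival, possibly in fragments. Fitting that signature can therefore assign neuronal and vascular signal to astrocytes.

Drive w toward zero by collecting only ACSA-2-high cells, using the populations' distinct scatter to set the boundary. Since w has no established size, confirm Snap25 and Pecam1 depletion against unsorted suspension before estimating proportions.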